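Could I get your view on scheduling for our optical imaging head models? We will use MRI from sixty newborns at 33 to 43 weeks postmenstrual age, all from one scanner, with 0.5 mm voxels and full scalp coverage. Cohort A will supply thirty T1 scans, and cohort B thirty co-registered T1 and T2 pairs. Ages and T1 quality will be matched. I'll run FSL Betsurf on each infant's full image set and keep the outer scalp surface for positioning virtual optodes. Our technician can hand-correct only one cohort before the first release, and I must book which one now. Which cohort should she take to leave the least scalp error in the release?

The technician should go where the automatic scalp surface will be worse. Age, scanner and T1 quality are matched, so none of those separates the cohorts. Full coverage removes the worry about cropped heads, and the voxel size is the same throughout. What remains is the effect of giving Betsurf a T2 image.

It is natural to assume that two images must beat one, which would send her to cohort A. But consider what the second image is for. Bone and cerebrospinal fluid both look dark on T1, whereas fluid is bright on T2, so T2 helps locate the inner skull. You are discarding that surface. Your boundary lies between scalp and air, which T1 already shows clearly, so cohort A is missing little that you need.

Next, ask whether T2 could do harm. Betsurf examines intensity profiles running outward from the brain, using thresholds and rules designed for adult heads. A newborn has a very thin skull and scalp, and on T2 the watery brain and fluid can be far brighter than the tissue outside them. To the extent that T2 influences which boundary points are accepted, faint scalp could be missed or good points rejected, leaving a sunken or uneven surface. Co-registration aligns the images, but does not fix this contrast problem.

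Both cohorts share the difficulties of small heads and an imperfect starting brain mesh. Cohort B, however, has an additional way to go wrong, with little compensating benefit at the skin.

Book her for cohort B. The risk is that newborn T2 contrast degrades a scalp surface that T1 alone would locate adequately. I am only moderately confident, because this follows from the anatomy and the method rather than from measurements on your scans, and the difference may be small.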